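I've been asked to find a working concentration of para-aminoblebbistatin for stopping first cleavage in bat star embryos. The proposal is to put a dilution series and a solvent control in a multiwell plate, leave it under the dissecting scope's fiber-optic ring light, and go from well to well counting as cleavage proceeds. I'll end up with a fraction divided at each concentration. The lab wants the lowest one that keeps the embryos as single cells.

A quick curve from that plate could call a perfectly good concentration too weak. In Strongylocentrotus purpuratus, embryos held by this drug start constricting under 5–7 minutes of intense white fiber-optic light and can finish cleaving while still in it. My plate would be lit for much longer. I don't know that bat stars respond, or that our ring light is enough, but the proposed counts couldn't separate underdosing from release.

So I'll set up the series from one fertilization, dissolve the drug thoroughly, and keep everything shielded. I'll follow timing in the solvent-treated siblings. For orientation, 100 µM prevents division in that urchin, while 50 µM allows substantial furrowing although most embryos fail to divide. I can't assume those numbers transfer.

Next I'll split each concentration between two plates. One gets the ring light for as long as the counting would really take, and the other stays dark. I'll keep them at the same temperature and check the lit wells for warming. It hasn't been settled whether light inactivates the drug or heat lets partly inhibited embryos contract, so I need to control both.

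Once the solvent controls have cleaved, I'll score matching wells at the same time. A pronounced furrow or two cells counts as escape. An elongated embryo, a flattened equator, a slight waist or two nuclei does not.

Where both wells escape, the dose may really be too low, though I'll check dissolution and time of addition too. Where neither does, that lighting is fine for viewing at that concentration. Where only the lit well escapes, I can't use that exposure on embryos meant to stay arrested. I'll try less light and heat and rerun the pair, without assuming that will cure it.

I'll choose the working concentration from the unexposed plate, and recommend live counting only under lighting that passes.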